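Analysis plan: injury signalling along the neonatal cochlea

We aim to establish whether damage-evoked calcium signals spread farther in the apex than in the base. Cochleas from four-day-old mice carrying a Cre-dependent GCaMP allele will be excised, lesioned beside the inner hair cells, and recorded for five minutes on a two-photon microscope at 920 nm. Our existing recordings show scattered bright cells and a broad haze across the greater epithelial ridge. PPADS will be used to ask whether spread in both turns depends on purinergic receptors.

First, ablate littermates that carry no GCaMP, building a separate reference for each turn. Hold age, depth, power, gain and lesion size constant, and include several animals, since one blank recording cannot exclude an intermittent signal. The ridge can brighten without indicator, spontaneously or after injury. That brightening lasts roughly a minute and diminishes in PPADS, just as a calcium response would, so an apparent difference in spread could be optical. Its mechanism and relative strength remain uncertain, and these references will tell us how much it matters here.

Then process both genotypes as follows.

1. Map expression by GFP immunostaining. Draw expressing cells and hazy patches as separate regions on standard-deviation projections, adding non-expressing neighbours wherever expression is mosaic.
2. Remove background using an inactive area. Average the last 30 seconds before ablation to obtain F₀, then calculate ΔF = F − F₀ and ΔF/F₀. Include ΔF in genotype comparisons, because a small F₀ magnifies ratios.
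3. Score a response when the trace passes baseline plus three standard deviations and then falls. Examine individual cells for short or repeated transients that averaging would blur.
4. Measure the haze as the number of pixels above a fixed cutoff appropriate to baseline noise. Subtract the trailing 30-second mean and integrate positive excursions. Skip the excursion immediately following ablation, and evaluate that period from regional traces.
5. Compare lesions before and during PPADS within each cochlea, always at an undamaged site. Run pairs without drug to check for order effects.

Compare calcium spread between turns using only signals that respect expressing cells' borders and clearly surpass the matching reference. The bright, sharply defined cells will probably qualify. Accept a drug effect on calcium only if the decrease also surpasses that in reference tissue. Wherever references are missing, describe a drug-reduced response as a PPADS-sensitive fluorescence increase.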